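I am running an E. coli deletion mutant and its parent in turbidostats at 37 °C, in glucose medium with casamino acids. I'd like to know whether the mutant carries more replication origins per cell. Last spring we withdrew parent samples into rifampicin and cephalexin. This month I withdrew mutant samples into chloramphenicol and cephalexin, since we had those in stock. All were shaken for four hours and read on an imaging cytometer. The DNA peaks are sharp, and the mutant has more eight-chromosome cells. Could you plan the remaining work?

Your first job is to measure both strains with rifampicin, because the change of drug could account for the apparent phenotype.

Both antibiotics cut off production of the initiator DnaA, but origins keep firing for longer under chloramphenicol. The likely, though unproven, reason is that transcription near the origin continues and helps it fire. Cells close to initiation then move from four chromosomes to eight, just as you see in the mutant. The mean can rise by something like a quarter, with perfectly sharp peaks, because the added rounds are completed. Longer shaking cannot undo them.

1. Bring both turbidostats to steady exponential growth. Withdraw samples directly into rifampicin at 300 µg/ml plus cephalexin at 36 µg/ml.
2. Put a second portion of each withdrawal into chloramphenicol at 200 µg/ml plus the same cephalexin. Not every lab finds the same drug effect, so this tests it in your strains.
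3. Shake at 37 °C for about four hours, sampling until the histograms settle. Expect chloramphenicol to take longer.
4. Require separate peaks, and test doubtful samples for a qPCR origin-to-terminus ratio approaching one. Passing establishes completion but says nothing about how quickly initiation stopped.
5. Multiply each chromosome number by its fraction of cells, and add the products to get the mean.
6. Compare the strains using the rifampicin means from independent cultures. Within each strain, use the chloramphenicol-to-rifampicin ratio to estimate the drug's contribution.
7. Relabel this month's data as chromosomes per cell after chloramphenicol runout. Given blocked division and finished forks, they set an upper bound on origins. Don't rescale them by an assumed percentage.

Rifampicin itself may not stop initiation instantly. If your deletion makes DnaA hyperactive, initiation may continue or the peaks may not resolve. Don't count origins from such histograms. Compare origin-to-terminus ratios in untreated samples instead, recognising that these are not per-cell counts.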